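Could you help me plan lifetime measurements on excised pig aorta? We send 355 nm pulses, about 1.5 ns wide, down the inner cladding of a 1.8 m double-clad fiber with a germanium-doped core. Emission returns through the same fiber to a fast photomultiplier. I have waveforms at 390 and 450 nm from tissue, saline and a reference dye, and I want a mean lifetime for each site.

The usual approach takes the whole waveform's centroid, but that includes fiber fluorescence, which passes your filters and shortens the result. With cladding launch, this glow comes mainly from the input end as an early burst. Aortic emission follows one round trip later, about 18 ns for your fiber.

Open a time gate in the valley between them, keeping the tissue's entire rise and five to seven lifetimes. Confirm that saline is flat there. Subtract the baseline, compute the gated centroid, and subtract the instrument delay calibrated with your dye in each channel.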